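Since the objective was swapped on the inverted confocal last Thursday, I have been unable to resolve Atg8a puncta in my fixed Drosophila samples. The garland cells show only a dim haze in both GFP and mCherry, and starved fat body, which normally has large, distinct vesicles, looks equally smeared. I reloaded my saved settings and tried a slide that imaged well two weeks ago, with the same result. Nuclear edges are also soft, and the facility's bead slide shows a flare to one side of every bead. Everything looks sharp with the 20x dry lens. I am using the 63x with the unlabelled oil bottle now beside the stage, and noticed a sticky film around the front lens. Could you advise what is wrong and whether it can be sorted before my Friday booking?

The 63x is most likely contaminated with wrong or mixed immersion oil, which should be fixable before Friday. The bead result clears your samples.

1. Stop using the unlabelled bottle and show the facility manager the film.
2. Have them clean the lens with lens tissue and approved solvent, and clean your coverslips and the bead slide too.
3. Confirm from the barrel that this is an oil objective, and check its seating and any correction collar.
4. Reimage the beads with fresh, approved oil, no bubbles, a level slide and any DIC prism removed.

If the one-sided flare persists, suspect a damaged objective or oil inside it, which needs servicing. Ask now to reserve another 63x or a 40x oil lens, either of which should resolve your puncta.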